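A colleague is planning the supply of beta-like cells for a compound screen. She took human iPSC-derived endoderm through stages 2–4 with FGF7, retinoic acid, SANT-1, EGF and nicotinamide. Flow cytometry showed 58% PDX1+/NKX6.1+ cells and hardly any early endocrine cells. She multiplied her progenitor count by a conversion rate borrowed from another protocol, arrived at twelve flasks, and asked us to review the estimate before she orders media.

Her recipe contains no BMP inhibitor. The double-positive cells could therefore carry an intestinal program and yield almost no beta-like cells, however scarce early endocrine cells are. Before ordering, she should co-stain PDX1, NKX6.1 and CDX2, then divide triple-positive cells by all PDX1+/NKX6.1+ cells. If that share is high, she should try 50 ng/mL Noggin throughout stages 2–4. Low CDX2 cannot justify the order either, since brief early LDN193189 can lower it without improving endocrine differentiation. The flask count should come from C-peptide+/NKX6.1+ yield in a pilot induction.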